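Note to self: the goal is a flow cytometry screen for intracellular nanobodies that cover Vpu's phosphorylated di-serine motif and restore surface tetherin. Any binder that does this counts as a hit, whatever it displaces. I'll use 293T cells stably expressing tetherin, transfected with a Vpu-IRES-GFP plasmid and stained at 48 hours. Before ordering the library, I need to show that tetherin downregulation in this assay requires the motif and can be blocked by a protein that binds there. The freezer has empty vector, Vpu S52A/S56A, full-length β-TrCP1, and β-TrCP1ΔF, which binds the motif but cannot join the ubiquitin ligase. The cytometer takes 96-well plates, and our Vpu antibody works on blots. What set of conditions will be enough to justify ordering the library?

A hit in this screen only has to sit on the phosphorylated motif and bring tetherin back to the surface. So I need to know how much downregulation depends on those serines, and whether a protein made inside the cell can take that part away.

Empty vector, wild-type Vpu and S52A/S56A answer the first question. The mutant may keep some activity, because its transmembrane helix can still bind tetherin. That would not sink the assay, but it makes the mutant my realistic benchmark for rescue.

For the second question, β-TrCP1ΔF is the obvious stand-in for a nanobody. It normally serves to argue that the ubiquitin ligase is required, and there it would be ambiguous, since occupying the motif could also exclude trafficking adaptors. But either effect counts as a hit for me. Full-length β-TrCP1 might help separate those mechanisms, yet neither outcome would change my order, so it can stay in the freezer.

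Could ΔF rescue for an irrelevant reason? A second plasmid could lower Vpu expression, but equal total DNA and comparison at matched GFP largely handle that, since GFP comes from the same transcript. I have little reason to expect a binder that cannot recruit the ligase to destroy Vpu, so blotting adds little. Most GFP-positive 293T cells should receive both plasmids, and their own CK2 should phosphorylate the motif. ΔF does interfere with turnover of cellular proteins, however, so it might raise tetherin without Vpu. That deserves one control.

I'll run empty vector, Vpu, S52A/S56A and Vpu plus ΔF, with ΔF plus empty vector as the one extra check, in triplicate wells stained at 48 hours. If the mutant separates clearly from wild type, and ΔF moves Vpu cells well toward the mutant while doing little alone, I'll order the library. I'm fairly confident these five conditions are enough, although they cannot promise that it contains a suitable binder.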